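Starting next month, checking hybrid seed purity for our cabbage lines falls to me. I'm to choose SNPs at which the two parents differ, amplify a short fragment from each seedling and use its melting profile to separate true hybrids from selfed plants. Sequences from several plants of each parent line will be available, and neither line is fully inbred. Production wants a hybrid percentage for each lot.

The figure I report is really a count of heterozygotes, so they have to be unmistakable. Leftover variation in the parents means some hybrids could also be heterozygous where a primer binds. Pummelo assays show that this can deform the curve, even from the primer's 5' end, and I should allow for the same in cabbage. If I counted those seedlings as off-types, I could fail a good lot.

The main effort therefore goes into design. I'll align all the parental sequences and reject any primer overlapping a variant anywhere, whether within or between lines. A clean 3' end won't be enough. I'll keep several markers in reserve.

Before testing lots, I'll melt about two dozen assorted parents and hybrids, inspect normalised and derivative curves, and verify each group by sequencing from outside primers. Whenever an unfamiliar heterozygote profile appears, I'll suspend the call and repeat it with both homozygotes and a standard hybrid.

I don't have to settle whether poor annealing or an extra gene copy is responsible. Any marker with a reproducible second hybrid profile comes out, and a reserve goes in.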